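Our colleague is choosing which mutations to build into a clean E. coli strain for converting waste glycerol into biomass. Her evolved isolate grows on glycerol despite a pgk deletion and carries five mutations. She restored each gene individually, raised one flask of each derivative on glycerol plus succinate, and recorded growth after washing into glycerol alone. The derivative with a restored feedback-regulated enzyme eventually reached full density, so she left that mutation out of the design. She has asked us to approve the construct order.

The order should wait, because the omitted mutation may be essential. Her starter contained glycerol, so cells with a fresh mutation relieving feedback could have multiplied there and taken over the assay. Full density would then reflect a replacement mutation that the clean strain will lack.

She should first sequence the whole restored gene from the grown culture. If it is unchanged, she should retest isolates and sequence their genomes.

The main correction is to repeat the tests with glycerol-free plates and starters. M9 with 40 mM succinate and about 5 to 10 mM xylose is a reasonable candidate. It is unvalidated for her strain, so she should compare alternatives and choose one that supports parent and derivatives, preserves the parent's phenotype, and minimizes escape.

For each strain, she should grow about eight verified colonies separately, wash three times in carbon-free M9, and inoculate 20 mM glycerol medium at OD600 0.01, with supplemented viability controls. After at least five days, she should drop a mutation only if its revertants grew uniformly without new mutations.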